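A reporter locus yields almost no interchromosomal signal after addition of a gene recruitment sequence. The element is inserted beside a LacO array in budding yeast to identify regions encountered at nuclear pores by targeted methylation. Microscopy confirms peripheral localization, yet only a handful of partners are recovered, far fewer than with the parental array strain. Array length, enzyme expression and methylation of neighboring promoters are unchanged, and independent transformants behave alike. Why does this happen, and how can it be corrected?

The likeliest explanation is that recruitment has worked and the array now sits too close to the anchor. Within about 3 kb of a pore attachment site, an array can label its neighbors normally yet detect few distant partners, probably because a short tether lets it explore only a small volume. Because methylation accumulates over time, the mobile parental locus can mark many more partners. Unchanged arrays, enzyme levels and local methylation, together with consistent transformants, argue against a faulty strain.

To correct it, move the array about 7 to 9 kb from the element, checking in both directions that it does not land beside a native pore site, marked by Mlp1 binding. This spacing is a starting point and may depend on the locus and element, so try two positions and recheck peripheral localization. Keep the current strain, since its few contacts may be the closest partners.

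If spacing does not restore contacts, three possibilities are worth separating:

- Confinement still removes most encounters. Compare a mutated recruitment sequence at the same site, or delete a factor needed for targeting, such as NUP2, and confirm release by microscopy. Recovery of the parental contacts supports this explanation. The mutated element is cleaner, since pore mutants affect many loci and can themselves remove distant contacts.
- The expected partners are not at pores under these conditions. Clustering tends to be selective for genes sharing a recruitment element, and many are recruited only when induced. For GRS I, repeat under inositol starvation and test endogenous INO1 as a positive control.
- Pore contacts are too rare to pass the threshold. The locus may visit different pores in different cells, spreading the signal thinly. Use three replicates with matched no-array controls, try a short series of longer labeling times, and test known pore-associated genes as a group against expression-matched genes.

The quickest first check is to compare the existing libraries at equal depth, without peak calling. Broad loss of interchromosomal signal with a few strong survivors favors confinement, whereas a weak collective rise at pore-associated genes points to limited sensitivity. The surviving partners deserve two-color microscopy, especially any that are stronger than in the parent.

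If the aim is to catalog DNA that visits pores, fuse the methyltransferase to a nucleoporin such as Nup2 or Nup60, with a free nuclear enzyme control, or use nucleoporin ChIP or ChEC-seq. These sample all pores, whereas the array reports only its own neighborhood.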